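Visual masking is meant to reveal which judgements the brain makes most readily. Observers sort briefly shown, obscured items by shape or by meaning. However, the mask can hide items unequally, and whichever rule groups the least visible ones gains accuracy, probably because seeing nothing suggests the answer.

Evolutionary biologists measure repeatability as the proportion of mutated genes common to replicate populations. Mutations that appear once, in one population, add to the total but not to the overlap. A treatment with many seems less repeatable, although its lasting changes may agree just as well. In each case, the makeup of the material passes for a difference in process.

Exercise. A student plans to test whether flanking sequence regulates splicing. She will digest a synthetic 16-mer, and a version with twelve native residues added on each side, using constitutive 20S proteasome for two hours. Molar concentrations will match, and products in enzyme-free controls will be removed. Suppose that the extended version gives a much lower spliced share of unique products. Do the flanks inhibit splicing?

Solution. The treatment alters the makeup of what is counted, which can shift a pooled score on its own. Products keeping an original end are about half spliced, probably because their fragments need only one cut, while internal products are roughly 13% spliced. The 16-mer is favored by its layout, like the lucky sorting rule, and the flanks add ordinary cleavage products that swell the total, like the one-off mutations. A drop is therefore expected without inhibition, even though possible pairings increase.

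She should classify products by whether they contain their substrate's first or last residue, in either splice partner, and calculate each class's share. Steady shares with proportionally fewer terminal products would indicate dilution. She must also search both undigested stocks for faulty precursors, since these yield false splices only when enzyme is present. Products sharing their junctions should be excluded, and key survivors confirmed with an independent synthesis.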